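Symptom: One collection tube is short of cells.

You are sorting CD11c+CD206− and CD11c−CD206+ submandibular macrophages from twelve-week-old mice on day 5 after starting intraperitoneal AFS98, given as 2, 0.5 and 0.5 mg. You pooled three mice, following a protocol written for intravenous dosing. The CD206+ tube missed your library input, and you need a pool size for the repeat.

Remedy: Recalculate for each subset under your own dosing. CD206+ cells can be relatively spared with lower intravenous doses yet fall markedly with your regimen. Labs differ, and the cause is untested, so borrowed pool sizes are unreliable. Provisionally assume that only 5–20% of either subset remains. Mice per pool equals required cells × safety factor ÷ (untreated yield per mouse × retained fraction). Round up and use the larger answer. Before ordering, replace the assumed fractions with absolute counts from a few treated and isotype animals, and stain sections to exclude poor extraction.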